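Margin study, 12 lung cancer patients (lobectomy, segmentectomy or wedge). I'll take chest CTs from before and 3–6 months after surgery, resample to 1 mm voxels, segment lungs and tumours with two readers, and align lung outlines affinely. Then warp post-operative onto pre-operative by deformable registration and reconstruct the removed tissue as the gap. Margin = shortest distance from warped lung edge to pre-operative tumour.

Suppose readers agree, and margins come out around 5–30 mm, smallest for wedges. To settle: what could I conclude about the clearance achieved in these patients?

If these margins turned out to be wrong despite good reader agreement, I would look first at the warp. Agreement shows that the outlines are reproducible, but says nothing about whether registration returns each piece of lung to its original position.

Your method needs the resection to survive as a gap. By 3–6 months, however, the remaining lung has expanded and shifted, the diaphragm has risen and the mediastinum has moved, so the space is largely gone. Affine alignment of the outlines then scales away some of the remaining volume loss. Ordinary deformable registration assumes that tissue in one scan has a counterpart in the other, so it will tend to stretch surviving lung over the removed region, potentially across the tumour itself. Whatever gap remains depends heavily on the smoothness penalty, and a better outline match can mean a worse reconstruction.

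Stapling adds a second problem, because it compresses and folds the cut surface, which later scars. The visible edge therefore cannot simply be mapped back to the original cutting plane. Errors of only 5 mm would equal your smallest margins, whereas the tissue has moved by centimetres, especially after lobectomy. Substantial error is likely here. Finding the smallest margins in wedges offers little reassurance, since removing less tissue would produce that ordering even with badly biased distances.

You could therefore conclude only that the pipeline gives reader-reproducible distances in a plausible order. The 5–30 mm values would not establish achieved clearance or whether any patient had an adequate margin. Use pathology margins for that, allowing for deflation, shrinkage and the removed staple line. To rescue the imaging, register on surviving vessel and airway branch points, exclude resected tissue from the matching, and identify the staple line. Then test it against withheld landmarks near the cut and simulated resections with known boundaries and re-expansion.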